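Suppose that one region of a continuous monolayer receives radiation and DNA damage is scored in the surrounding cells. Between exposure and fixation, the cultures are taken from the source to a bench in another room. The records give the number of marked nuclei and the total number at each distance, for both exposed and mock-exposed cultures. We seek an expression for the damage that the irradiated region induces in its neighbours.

Begin with a simple model in which cells release messenger at rate q into a thin fluid layer, which clears with rate constant k. The steady local level is q/k. Movement adds a mixing term m, lowering that level to q/(k + m).

If enough messenger prompts the next cell to release its own, the signal regenerates and can outrun diffusion. Lowering the level weakens each successive link. Mixing can therefore reduce damage millimetres away, despite moving molecules around faster. Mock-exposed cultures have no radiation-induced release, so they cannot register this reduction.

The quantity we want thus requires m = 0. Leave cultures warm and untouched at the source until fixation, and compute at each distance:

E = 100 × (marked/total in exposed cultures − marked/total in matched mocks).

Compute E for transported cultures too, using their own mocks and an equal fixation delay. Average E(stationary) − E(transported) across a predetermined distance band to obtain the handling bias.

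This model is only a plausible account of sparse evidence and supplies no numerical correction. Without the stationary measurement, the existing records should be reported as probably too low.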